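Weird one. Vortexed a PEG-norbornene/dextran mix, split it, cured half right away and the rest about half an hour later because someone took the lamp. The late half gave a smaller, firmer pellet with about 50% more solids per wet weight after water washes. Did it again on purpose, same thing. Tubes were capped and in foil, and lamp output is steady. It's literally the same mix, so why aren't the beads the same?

Most likely the mix was still separating when you cured the first half. The overall composition is the same, but light locks in the local composition at that moment. I'd consider three causes, in this order.

1. The phases hadn't equilibrated. Vortexing appears to partly homogenize them, so an immediate cure captures something nearer the overall PEG concentration. As they separate, PEG concentrates and the linker redistributes, so the later beads can form a tighter network that swells less, giving a smaller, firmer pellet. The fix is a short, constant delay between vortexing and curing.

2. The droplets merged or creamed. Larger droplets exchange less material with their surroundings during curing, and a different size distribution packs differently. Vortexing immediately before exposure fixes that.

3. The mix started reacting in the dark. Thiol-norbornene mixtures can couple slowly even under foil, giving the late half a head start. In that case, prepare the mix without the thiol and add it fresh at a fixed time before curing.

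The quickest test is to split one mix three ways. Cure one portion immediately, one after 30 minutes undisturbed, and one after 30 minutes with a fresh vortex, and check droplet sizes in each. If vortexing brings back the soft pellet, it's one of the first two, since it can both remix the phases and break up droplets. If the pellet stays firm, age another mix without thiol, then add it, vortex and cure. Firm beads then point to separation that the vortex didn't undo, while soft ones mean the linker needs that time to partition or react.

Compare total dry mass as well, which you may already have. The same mass in about two thirds of the wet weight means the difference is swelling or packing, while a different mass means you're also changing how much polymer gels or survives the washes. Use PBS and identical spins, since water exaggerates swelling in charged gels.

For routine batches, I'd vortex for a fixed time once the lamp is free, and cure within a minute. If you prefer the firmer beads, raise the overall PEG concentration, which pellet solids follow roughly linearly with an immediate cure. Waiting is harder to control, because solids can keep climbing while the yield falls to almost nothing.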